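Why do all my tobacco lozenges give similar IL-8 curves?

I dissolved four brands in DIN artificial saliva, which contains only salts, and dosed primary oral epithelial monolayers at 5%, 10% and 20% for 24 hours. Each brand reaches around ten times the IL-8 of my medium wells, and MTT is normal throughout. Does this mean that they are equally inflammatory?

Dividing by medium credits the lozenges with whatever the saliva does. Salt-only saliva can itself raise monolayer IL-8 up to roughly 15-fold despite normal MTT. Evidence is limited, so measure your own blanks at 1, 2.5, 5, 10 and 20%. Use the highest percentage whose blank-to-medium ratio meets a preset tolerance based on control scatter. Hold it constant across doses, and divide each extract by that blank. If none passes, extract in medium or try 3D tissue, where IL-8 seems less affected. Retest blanks for each recipe, cytokine and model.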